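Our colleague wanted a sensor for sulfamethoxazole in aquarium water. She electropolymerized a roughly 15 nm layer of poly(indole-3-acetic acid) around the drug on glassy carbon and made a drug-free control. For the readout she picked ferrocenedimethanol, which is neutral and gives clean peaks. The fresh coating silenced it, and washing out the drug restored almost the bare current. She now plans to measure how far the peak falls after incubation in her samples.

Try ferricyanide first. Binding lowers the current only if the emptied film still hinders the probe. Extraction leaves this coating thinner and more porous, so ferrocenedimethanol can miss rebinding despite having been fully blocked earlier. An anionic film's suppression of ferricyanide is therefore useful.

She should check that its peak after extraction, I₀, recovers substantially but stays clearly below bare. She should then incubate in a standard, read I, and choose the probe by (I₀ − I)/I₀ and its margin over her control. Evidence for this ranking is narrow, so her template needs that check.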